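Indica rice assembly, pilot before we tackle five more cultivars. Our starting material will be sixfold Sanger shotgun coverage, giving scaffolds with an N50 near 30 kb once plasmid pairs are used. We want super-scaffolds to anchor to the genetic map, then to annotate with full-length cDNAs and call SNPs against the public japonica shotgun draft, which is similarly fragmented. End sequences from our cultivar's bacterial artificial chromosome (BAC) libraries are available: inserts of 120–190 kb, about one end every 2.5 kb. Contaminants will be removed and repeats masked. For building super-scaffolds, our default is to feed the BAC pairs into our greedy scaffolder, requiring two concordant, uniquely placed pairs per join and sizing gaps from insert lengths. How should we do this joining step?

Let's start with why greedy joining works for plasmid pairs. The inserts are short relative to the pieces being joined, so a link usually connects immediate neighbours, with little room for anything between them. Your BAC inserts are four to six times the scaffold N50, though, so a perfectly correct pair will usually jump over several scaffolds.

Does the density rescue that? A 30 kb scaffold carries about twelve ends before masking, six pointing each way. Their mates scatter over roughly 100 kb, covering several scaffolds, so plenty of joins will pass your two-pair rule. Masking and unique placement guard against false links, and requiring two guards against chimeric clones, but none of that establishes adjacency.

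So suppose the true order is A, B, C and so on. You could join A to F to K, and separately B to G to L, giving interleaved super-scaffolds whose gaps contain each other's sequence. Could the distances sort them out? With inserts varying over 70 kb, two pairs locate a scaffold only to within perhaps 15 kb, and many scaffolds will be shorter than that. You'd risk wrong local order and inflated length, and the genetic map is unlikely to resolve that scale. Genes spanning neighbouring scaffolds could end up on different chains.

What's missing is a way to link immediate neighbours first. The cDNAs would only do that within genes. The japonica draft is just as fragmented, but its breaks should often fall in different places, so one of its scaffolds can bridge two of yours. Shared repeats will break both drafts, so the gain needs measuring in this pilot, but alternating overlaps should bring many chains nearer BAC length. The danger is importing japonica's structure or bases, and your own BAC pairs offer a check on the larger structural differences.

I'd therefore join in two stages. Order and orient your scaffolds through unique alignments to the japonica draft, then use the BAC pairs to link those longer chains before anchoring to the map. Break any borrowed join that your own pairs contradict, and keep japonica bases out of the indica sequence so that the SNP comparison remains valid.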